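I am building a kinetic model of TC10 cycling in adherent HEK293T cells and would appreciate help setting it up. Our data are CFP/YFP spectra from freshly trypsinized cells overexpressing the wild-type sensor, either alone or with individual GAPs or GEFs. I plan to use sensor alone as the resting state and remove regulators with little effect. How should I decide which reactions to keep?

Your spectra come from cells whose state was changed by harvesting. Trypsinization can push this sensor from near its maximum down to baseline, so your model could start too low and omit real GAPs.

Before pruning, remeasure sensor alone and every GAP in attached monolayers. Scale each YFP/CFP ratio as (R − R_inactive)/(R_active − R_inactive), using attached mutant controls. Judge candidates only if sensor alone approaches one and p50RhoGAP reduces it. Keep the suspension data for identifying GEFs, but model the preparations separately, and treat effects as possibly indirect.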